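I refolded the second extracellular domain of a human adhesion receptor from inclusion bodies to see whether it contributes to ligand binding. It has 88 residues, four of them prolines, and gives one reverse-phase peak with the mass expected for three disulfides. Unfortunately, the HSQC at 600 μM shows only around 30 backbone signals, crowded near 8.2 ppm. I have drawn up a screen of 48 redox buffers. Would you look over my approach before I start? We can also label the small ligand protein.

Postpone the screen, because your refolding may already have worked. Only about 30 of the expected 83 signals (residues minus prolines minus one) are visible. Aggregation can hide a folded core by broadening its lines, and reverse-phase solvents usually break such aggregates apart.

1. Most importantly, repeat the HSQC at roughly 20 μM, then titrate CHAPS into that dilute sample up to about 10 mM. Keep pH and temperature steady. Allow long acquisitions, since signal-to-noise follows concentration times the square root of the scan number.
2. Tally the peaks at low contour levels after each addition. A dispersed pattern nearing 83 argues for keeping the batch, though it does not prove native disulfide pairing. A nearly full set that remains sharp and crowded justifies your screen.
3. Assay binding without CHAPS, which could mask it. Observe the labeled ligand with a slight excess of unlabeled domain, measuring intensity losses and shifts.
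4. Aggregates can be indiscriminately sticky, so include a nonbinding domain and compare the affinities of receptor constructs containing and lacking domain two.

The evidence for this recipe is limited, so check particle size by light scattering too.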